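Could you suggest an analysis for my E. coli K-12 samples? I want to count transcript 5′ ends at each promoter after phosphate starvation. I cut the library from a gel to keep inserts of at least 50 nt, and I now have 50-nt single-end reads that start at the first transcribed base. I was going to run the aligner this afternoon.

Look for 3′ adapter first. Despite your gel cut, about half the reads may contain it, and end-to-end alignment would discard most of those. Trim it without touching the 5′ ends, then align everything. Rescue leftovers by exactly matching ever shorter 5′ prefixes, stopping at the first match or at about 14–16 nt. At each promoter, count full-length reads, adapter-confirmed short inserts by length, and other rescued reads separately. Some loci may yield mostly short products, so dropping those hides the loci, while pooling them could overstate productive transcription.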